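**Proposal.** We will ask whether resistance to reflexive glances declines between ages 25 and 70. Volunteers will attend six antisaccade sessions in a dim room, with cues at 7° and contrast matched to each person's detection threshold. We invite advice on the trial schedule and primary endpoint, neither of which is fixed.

**Review.** Readers will wonder whether older eyes see the cue as well, which the individual contrast matching addresses.

My concern is that the groups may work at different speeds on a task where time buys accuracy. A total score then measures willingness to wait along with ability. Cautious older volunteers could conceal a real decline, while occasional forgetting of the rule could create a false one.

Percent correct should not be the endpoint, since it confounds capture with lapses and timing. Even error timing depends on the task: capture peaks near 100 ms after the cue when people are hurried, while reflex-like errors often occur at 160–250 ms when they aren't. Findings are inconsistent across laboratories, so pilot for the dip at both ages.

Let fixation offset command the movement, with the cue following unpredictably after 0–350 ms and an initial deadline 450 ms after offset. Retain the fastest responses, and plot accuracy against cue-to-saccade time from several thousand trials each. Make recovery to 75% correct the endpoint. Take lapses only from each group's plateau, extending the deadline until both reach one.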